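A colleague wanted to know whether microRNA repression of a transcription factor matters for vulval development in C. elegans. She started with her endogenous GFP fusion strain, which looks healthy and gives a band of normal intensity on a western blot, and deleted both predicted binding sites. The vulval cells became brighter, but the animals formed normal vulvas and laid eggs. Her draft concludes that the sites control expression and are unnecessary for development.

The expression claim stands, but the developmental claim needs another strain. GFP may weaken the factor so that even an excess stays below the activity needed to disturb the vulva. Healthy parents show only that the fusion suffices for ordinary development, and the blot shows only abundance. She should make the identical deletion by injecting untagged worms, since crossing cannot practically separate it from the adjacent tag. She should then score both mutants beside both parents, taking expression from the tagged pair and phenotype from the untagged pair. Similar mRNA increases with milder defects in tagged worms would implicate the tag.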